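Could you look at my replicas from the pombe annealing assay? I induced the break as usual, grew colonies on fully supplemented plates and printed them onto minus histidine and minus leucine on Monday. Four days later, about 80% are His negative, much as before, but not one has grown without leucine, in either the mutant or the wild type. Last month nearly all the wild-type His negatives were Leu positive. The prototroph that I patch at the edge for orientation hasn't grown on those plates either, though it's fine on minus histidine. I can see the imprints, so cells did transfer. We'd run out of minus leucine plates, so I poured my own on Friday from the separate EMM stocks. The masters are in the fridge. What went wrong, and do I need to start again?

Friday's plates are almost certainly at fault, and you don't need to start again. A prototroph needs no leucine, so its failure means those plates can't support growth. Your results are still on the masters.

These are the likely causes, in order:

1. The nitrogen source or glucose was left out, which is easy with separate stocks. EMM needs 5 g/L ammonium chloride (or your usual glutamate) and 20 g/L glucose.
2. Another stock was missed, mixed up or wrongly diluted. Salts are usually 50x, vitamins 1,000x and minerals 10,000x. Missing vitamins or minerals tend to allow some growth from carryover, so they fit less well.
3. The phthalate or phosphate was wrong. You need 3 g/L potassium hydrogen phthalate and 2.2 g/L anhydrous disodium phosphate, and a pH strip on the agar should read roughly 5.5 to 6.

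The quickest fix is to borrow working plates or pour a batch from premixed EMM, checking whether the powder includes glucose. Add histidine and any other required supplements, usually adenine and uracil, at 225 mg/L each. Missing histidine wouldn't explain the prototroph, but it would stop all your His negatives growing next time.

Let the masters warm up, then print onto the new minus leucine plates, minus histidine and finally a supplemented plate, which confirms transfer and gives you a fresh master. Include the prototroph and, if you kept one, a His negative, Leu positive isolate from last month. You should be able to score after two to three days at 30°C. If the masters are too flattened or smeared, pick about 100 colonies per strain at random onto a supplemented grid and print from that.

If you have to reuse the separate stocks, streak the prototroph on the new batch before printing. Growth within two days points to a one-off slip on Friday, while a second failure means you should remake the stocks.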